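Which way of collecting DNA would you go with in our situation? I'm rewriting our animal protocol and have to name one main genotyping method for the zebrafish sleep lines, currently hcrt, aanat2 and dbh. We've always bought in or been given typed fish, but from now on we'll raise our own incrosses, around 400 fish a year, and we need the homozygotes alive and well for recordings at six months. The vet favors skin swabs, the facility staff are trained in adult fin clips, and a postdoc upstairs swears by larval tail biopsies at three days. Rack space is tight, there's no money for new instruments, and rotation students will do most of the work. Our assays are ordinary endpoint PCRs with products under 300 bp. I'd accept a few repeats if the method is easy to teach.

I'd name skin swabs, with adult fin clips written in as the backup. Swabs are easy to teach, need no new instruments, give enough DNA for short PCRs and leave your recording fish intact.

- Sample at two to three months, once fish are at least 20 mm long.
- Hold the fish in a wet net on a wet sponge and gently stroke a sterile swab from behind the gill cover toward the tail five to ten times. Anesthesia is usually unnecessary.
- Heat the tip in 100 to 200 µL of 50 mM NaOH at 95°C for 10 minutes, add a tenth volume of 1 M Tris at pH 8, and use 2 µL in a 35-cycle PCR.
- House fish individually until typed, in batches you can finish within a day.

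Mucus carries DNA between fish, so use a clean net and sponge surface for each, and include a blank swab and a known heterozygote. Check all three assays against clips from about 20 fish first, then have staff clip any fish that fails twice.

For those clips, specify 80 mg/L buffered tricaine for any adult that could be a dbh homozygote, since the usual 160 mg/L often kills them. The half dose is a working value, so allow for slower induction and watch each fish recover.

The cost of swabbing is raising fish you won't keep, so stagger crosses into batches of about 100. Larval biopsies win if you can't house those, but they take more skill than most rotation students have time to develop. List them as an option now to save an amendment.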